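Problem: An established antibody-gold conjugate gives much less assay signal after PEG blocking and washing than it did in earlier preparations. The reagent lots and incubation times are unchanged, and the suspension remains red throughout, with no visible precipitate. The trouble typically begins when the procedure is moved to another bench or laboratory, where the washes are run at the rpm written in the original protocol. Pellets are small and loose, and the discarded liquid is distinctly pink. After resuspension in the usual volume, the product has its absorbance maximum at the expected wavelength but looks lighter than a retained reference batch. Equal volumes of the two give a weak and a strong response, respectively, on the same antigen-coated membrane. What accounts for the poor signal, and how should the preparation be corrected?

The poor signal is most likely caused by conjugate being discarded during the washes because the centrifugal force is too low. The same rpm gives different forces in different rotors. Pink supernatant and small, loose pellets show incomplete sedimentation, while the red color and unchanged peak argue against aggregation. Resuspending in the usual volume therefore gives a more dilute product, with fewer particles in each test.

To confirm this, measure the peak absorbance of both batches, dilute the reference to match, and repeat the membrane test. Similar signals at equal optical density show that the conjugate is sound and only recovery is poor. Spinning the pink supernatant harder should also yield another pellet.

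Correct the protocol by specifying relative centrifugal force, using RCF = 1.118 × 10⁻⁵ × r × rpm², where r is the rotor radius in centimeters. Calculate the original force and set the new centrifuge to match. If the original rotor is unknown, reasonable starting points are 12,000 to 16,000 × g for 20 nm gold or 4,000 to 6,000 × g for 40 nm gold, for 20 to 30 minutes. Keep tube size, fill volume and temperature consistent, because a longer settling path or colder liquid needs more time.

The supernatant should be almost colorless. If it isn't, extend the spin or raise the force gradually, since excessive force can make pellets hard to redisperse. PEG-coated particles form soft pellets, so brake gently, pipette promptly and leave a little liquid behind. Save the supernatants until recovery has been checked, and resuspend the product to a target optical density instead of a fixed volume. The existing weak batch can be concentrated in the same way.

If the signal remains low at matched optical density, there is also a loss of binding activity. In that case, check the coupling pH at the new bench and compare a BSA-blocked aliquot to see whether PEG is displacing or masking antibody.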